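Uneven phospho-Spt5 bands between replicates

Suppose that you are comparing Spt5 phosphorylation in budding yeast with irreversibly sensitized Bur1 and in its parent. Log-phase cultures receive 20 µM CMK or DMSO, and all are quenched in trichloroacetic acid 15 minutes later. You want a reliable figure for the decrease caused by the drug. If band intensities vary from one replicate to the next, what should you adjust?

Keep the drug treatment, and work on sample handling and quantification.

CMK inhibition does fade in liquid cultures of this kind, with phosphorylation at least partly restored after 60–90 minutes. The outcome differs from lab to lab, so anyone harvesting that late should first follow their own strain and its parent over time. Your cultures are quenched at 15 minutes, before recovery. One dose covers that interval, and the usual troubleshooting applies.

1. Match the cultures. Grow them in the same batch of medium to the same density, so that they begin with comparable phosphorylation.

2. Dose consistently. Use one fully dissolved CMK stock, mix it in immediately, and give controls an equal volume of DMSO.

3. Stagger the additions so that every flask gets the same exposure. Quench promptly, because phosphorylation can change while live cells wait in a centrifuge or on the bench.

4. Extract uniformly. Use equal cell numbers and the same bead-beating time, neutralize leftover acid, and dissolve each pellet completely. Incomplete recovery of protein readily produces uneven lanes.

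5. Inspect the transfer with a total protein stain. Spt5 is large, so look for bubbles and weak patches in the upper part of the membrane.

6. Confirm that detection is linear by loading a dilution series of untreated extract. Do not quantify saturated bands.

7. Divide the phosphorylated signal by total Spt5 for each sample. Then divide the CMK value by the DMSO value from the same strain and replicate, run on the same gel.

8. Compare the strains. Expect a decrease in the sensitized strain alone, and accept that a faint band can remain. If there is no decrease at all, verify the allele, the stock and the antibody.

Repeat the experiment on independent cultures with the same single dose and harvest time, and report the mean ratio with its spread.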